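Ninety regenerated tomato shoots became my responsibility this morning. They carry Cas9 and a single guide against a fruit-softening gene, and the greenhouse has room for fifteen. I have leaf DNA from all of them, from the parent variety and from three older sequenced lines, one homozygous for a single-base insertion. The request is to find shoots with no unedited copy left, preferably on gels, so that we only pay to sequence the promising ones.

A primer matching the intact target should give no band from a fully edited shoot. If I simply use routine conditions, though, Taq at 1.5 mM MgCl₂ may copy small-indel alleles too, and I'll compost the plants we want. Most of my effort belongs in calibrating heat and magnesium on the parent and older lines. Heat alone satisfies some labs and fails in others, so I must try both.

First, I make a 400–500 bp outer amplicon. Shoots without one remain unscored.

Second, I order a 20-mer along the protospacer, ending on the first PAM base to help reject adjacent insertions. Its partner needs a similar Tm and sits 150–200 bp downstream.

Third, I run the controls' amplicons across an annealing gradient in master mix, including Tm +4 °C. For plants, 62–65 °C over 16–30 cycles may be enough.

Fourth, I set up parallel 25 µl reactions containing 10 mM Tris pH 8.3, 50 mM KCl, 200 µM dNTPs, 0.2–0.5 U Taq and 0.5–1 ng amplicon. Only MgCl₂ varies: 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM. I denature for a minute at 95 °C, then cycle 40–45 times through 95 °C (15 seconds), Tm or hotter (10 seconds) and 72 °C (40 seconds).

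Fifth, I find where the parent drops out and step just above it, to where it amplifies in three repeats and mutants never do. I expect a slim window near 0.8–1.0 mM, although that range comes from mice. If it is unworkable, I'll try a mismatch-discriminating Taq.

Sixth, I spike parent into mutant template. Low magnesium should reveal about 1% wild type, which is useful for chimeric shoots.

Finally, I screen under both routine and selective conditions with parent controls, then sequence shoots that give an outer product but no selective band, watching for in-frame edits. I may miss edits outside the five bases preceding the PAM.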